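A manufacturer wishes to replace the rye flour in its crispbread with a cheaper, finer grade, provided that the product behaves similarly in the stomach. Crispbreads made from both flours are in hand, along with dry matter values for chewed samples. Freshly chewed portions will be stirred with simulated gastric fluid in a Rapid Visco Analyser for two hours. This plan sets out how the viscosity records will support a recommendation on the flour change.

Similar curves will support the change only if both samples have really mixed. Crispbread forms a cohesive bolus that can be towed around a smooth cup, so two different products might look alike, or two similar ones different.

We will therefore bond three plastic strips, each 1 × 1 × 50 mm, upright and equally spaced on the cup wall. With the standard paddle, these baffles cut the clearance from 1.9 mm to around 1 mm and provide obstacles that break the bolus. A preliminary run will be inspected for loose strips, jamming and material riding on the paddle, as these settings are not established optima.

Each product will be run three times in random order at 12.5% solids, pH 3, 37 °C and 120 rpm, with readings every second. We will compare closing baselines as relative viscosities. Spikes will be retained because they probably reflect fragments catching, which can continue for well over an hour with crispbread. Their disappearance will indicate relative breakdown speed, checked by neutralising and wet-sieving that day.

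Differences beyond replicate scatter in either feature will prompt further testing before any switch. Claims about glucose release will require separate measurements.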